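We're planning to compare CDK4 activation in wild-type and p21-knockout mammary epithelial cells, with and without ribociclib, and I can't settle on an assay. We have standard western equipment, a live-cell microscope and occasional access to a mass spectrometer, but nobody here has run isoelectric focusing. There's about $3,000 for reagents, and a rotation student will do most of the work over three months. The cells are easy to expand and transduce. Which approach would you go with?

I'd use live-cell imaging with a CDK4/6 kinase translocation reporter, backed by phospho-Rb westerns. Your cells transduce easily, the microscope is already there, and imaging measures activity with ribociclib still present. It also separates a change in activity per cell from a change in the fraction of cycling cells, which matters when p21 is missing.

Get the Rb-fragment CDK4/6 reporter, the DHB-based CDK2 reporter and an H2B nuclear marker in compatible colors, checking Addgene first. Include the CDK2 reporter because the CDK4/6 sensor picks up some CDK2 activity, and p21 loss raises CDK2 activity. Concentrate on early G1, before CDK2 rises.

Spend the first month making lines with similar, modest reporter expression and getting the tracking working. For the experiment, withdraw growth factors for 24 to 48 h, restimulate with vehicle or 0.1, 0.3, 1 or 3 µM ribociclib, and image every 12 to 15 minutes for 24 h. Measure the cytoplasmic to nuclear ratio in at least 100 cells per condition, over three independent runs. Check that both genotypes actually arrest, since the knockout may resist starvation. If it does, image cycling cells and align the traces to mitosis.

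Blot parallel wells for phospho-Rb, total Rb, cyclin D1, CDK4, p21 and p27. Allow roughly $500 for plasmids, $1,200 for antibodies and $800 for transduction and imaging supplies, keeping the rest for drug and repeats. If tracking isn't working by week six, fix the cells and measure phospho-Rb and EdU by immunofluorescence.

The reporter also sees CDK6, so add a CDK4 knockdown if you need to assign the signal. If by activation you specifically mean Thr172 phosphorylation, use a CDK4 IP followed by targeted mass spectrometry, and talk to the facility early. A CDK4 IP kinase assay suits the genotype comparison, but ribociclib can wash out. Judge inhibition by cellular phospho-Rb, since the related drug palbociclib can lower Thr172 phosphorylation and activity in p21 IPs while leaving both intact in cyclin D IPs. Ribociclib and your cells may differ, so if you go the IP route, compare those two pull-downs in treated wild-type cells. I wouldn't spend a rotation setting up isoelectric focusing.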